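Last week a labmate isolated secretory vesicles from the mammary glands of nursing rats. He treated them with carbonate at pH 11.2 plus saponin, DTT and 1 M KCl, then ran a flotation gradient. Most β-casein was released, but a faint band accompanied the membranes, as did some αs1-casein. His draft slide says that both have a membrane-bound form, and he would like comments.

That conclusion is premature. Harsh as it seems, this treatment incompletely empties casein-rich vesicles, and leftover contents can float.

He should repeat the extraction with 0.1% saponin in a buffer that disperses micelles: 20 mM EDTA, 150 mM NaCl, 5 mM DTT, 0.3% Tween 20 and 25 mM HEPES-KOH, pH 7.4. After 30 minutes at 4°C, he can pellet, wash and refloat. Of the two caseins, only αs1-casein is expected to remain. As the improvement is known only qualitatively, he should confirm that the luminal marker protein disulfide isomerase has washed out.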